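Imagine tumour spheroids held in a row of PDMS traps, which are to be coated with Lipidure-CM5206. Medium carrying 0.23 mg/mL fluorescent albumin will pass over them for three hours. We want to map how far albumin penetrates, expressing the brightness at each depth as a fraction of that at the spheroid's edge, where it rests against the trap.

Let I be interior fluorescence and E the true edge signal. Albumin on the adjoining wall adds W, so we measure I/(E + W). This understates I/E by the factor E/(E + W), so we need W small.

Coating from pure ethanol cannot guarantee that, because PDMS so treated can bind albumin as untreated PDMS does. Coating from ethanol/chloroform lowers W. We therefore choose 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, check a brief exposure on spare traps in a fume hood, and dry thoroughly before loading spheroids.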